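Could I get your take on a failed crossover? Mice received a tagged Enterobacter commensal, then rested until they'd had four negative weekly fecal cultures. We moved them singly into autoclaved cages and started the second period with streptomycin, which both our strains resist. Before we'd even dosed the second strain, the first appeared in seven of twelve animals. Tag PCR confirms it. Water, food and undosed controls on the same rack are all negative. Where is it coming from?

Almost certainly from the mice themselves. The first strain probably persisted in the gut, and streptomycin removed the competitors holding it down. A plate typically misses anything under about 100 CFU/g, and gut contents can hold well above that while pellets stay negative for weeks. Four negative cultures showed only that shedding was undetectable.

A less likely source is material carried over on fur or in recently eaten feces, which an autoclaved cage wouldn't prevent. Contamination during handling comes a distant third, especially if your negative controls also received the same streptomycin and handling. If they had no antibiotic, they are a weak check, because they would resist colonization by a stray dose. In that case, put a few naive mice on the same streptomycin stock and routine.

The quickest test is to run tag qPCR on any saved washout pellets, with selective broth enrichment if they were stored to preserve viability. A positive supports carryover, although a negative won't exclude it. If you have dosed mice that haven't yet had streptomycin, look for the reservoir directly. Take a final pellet, then separately weigh and plate contents of the proximal small intestine, ileum, cecum and colon, since carriage can be regional. Enrich these and washed gut tissue too, and confirm colonies by tag PCR. Keep sampling the five negatives as well, since they may bloom later, and check their segments at the end.

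I wouldn't proceed with period two as planned. An established Enterobacter can exclude an incoming relative, and using only the five negatives would select a biased subset that may still carry it. Your first-period data remain usable as a parallel comparison of shedding if the strains were randomized.

For the repeat, use separate groups of naive mice for each strain, with identical streptomycin treatment and several cages per group. If persistence is the outcome, finish with segment counts from every mouse. If you want a within-animal comparison of fitness, give distinguishably tagged strains together at 1:1. A longer washout is unlikely to rescue the crossover, and clearing the strain with another antibiotic would alter the microbiota again.

Do freeze the rebound isolates. Reappearance after a month of negative cultures is a useful persistence result, and sequencing them against the inoculum would show whether the strain adapted.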